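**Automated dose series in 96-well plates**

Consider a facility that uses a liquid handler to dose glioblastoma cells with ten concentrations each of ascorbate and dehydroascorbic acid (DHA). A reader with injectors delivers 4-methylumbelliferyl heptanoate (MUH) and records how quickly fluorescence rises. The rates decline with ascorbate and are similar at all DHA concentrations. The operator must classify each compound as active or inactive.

The level DHA series needs an independent readout before classification. A rate, like an endpoint, measures total esterase activity and represents cell number only if activity per cell is constant. With DHA, MUH can look normal while cell protein is down by as much as half. Precise dispensing and a convincing ascorbate curve cannot exclude this.

Immediately after reading, wash the same wells with cold PBS and fix in 10% trichloroacetic acid for 30 minutes at 4 °C. Rinse with water, dry, and stain with 0.4% sulforhodamine B (SRB) in 1% acetic acid for 10–30 minutes. Rinse in 1% acetic acid, dry, dissolve in 10 mM Tris base, and measure absorbance at 520 nm minus 620 nm. Report both assays as 100 × (treated − blank) / (untreated − blank), and count parallel wells.

If SRB and counts decline, classify DHA as active despite the unchanged rates. The size of the gap is not established for this format, so confirm that both assays are linear and compare them at every dose.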